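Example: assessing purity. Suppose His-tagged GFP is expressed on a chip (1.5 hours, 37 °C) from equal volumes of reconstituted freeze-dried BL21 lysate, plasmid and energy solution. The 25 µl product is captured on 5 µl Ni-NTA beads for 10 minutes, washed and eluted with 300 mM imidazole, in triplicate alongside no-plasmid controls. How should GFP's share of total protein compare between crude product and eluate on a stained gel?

We start with GFP as a minor component among all the BL21 proteins, so let's ask what could stop the beads enriching it.

Freeze-drying may inactivate or aggregate some lysate. However, GFP is made after rehydration and never experiences the drying, so the main cost would be yield. Aggregates would have to block most of the bead surface or survive washing in amounts rivalling GFP to spoil enrichment, which is unlikely in a lysate that still translates. Any protective sugar simply washes away.

The energy solution brings magnesium, amino acids and perhaps DTT or PEG. Histidine competes for nickel and DTT can reduce it, but the usual low millimolar levels should cost some capture at most. The plasmid and salts wash through and contribute no protein bands. Chip walls may adsorb a little protein, and incubation at 37 °C may leave some GFP misfolded or not yet fluorescent, but staining doesn't require fluorescence.

The beads also bind native proteins such as SlyD, which imidazole releases along with GFP. These matter most when expression is weak, and our no-plasmid eluate will identify them. Imidazole itself leaves GFP intact, though we should heat gel samples at about 70 °C because boiling in it can cleave proteins.

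GFP's share should therefore rise markedly, from roughly a few percent to a tenth of the crude lane to the dominant eluate band, probably over half of its stain. We should see it near 27 to 30 kDa, absent from the controls, with a few fainter host bands remaining.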